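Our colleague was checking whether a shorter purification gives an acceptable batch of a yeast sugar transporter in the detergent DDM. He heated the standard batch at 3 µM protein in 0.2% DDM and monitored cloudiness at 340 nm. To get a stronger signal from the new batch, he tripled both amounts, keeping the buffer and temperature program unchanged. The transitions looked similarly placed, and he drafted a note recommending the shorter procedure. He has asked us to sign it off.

The recommendation should wait, because preserving the ratio did not preserve the test conditions. Tripling both components can raise an aggregation midpoint if the added detergent protects more than the added protein harms. Having spare micelles already does not rule this out. A poorer batch could therefore look as good as the standard.

The evidence for that direction is slim and concerns a β-barrel in LDAO. A helical transporter in DDM may respond differently, so he should find out as follows.

1. List protein molarity, detergent molarity and their ratio. Since 0.2% DDM is about 3.9 mM, his detergent-to-protein ratio is roughly 1,300:1.
2. Use the standard batch to prepare 3–15 µM protein at a constant 0.6% DDM. Also prepare 1.5, 3, 6, 9 and 12 µM in 0.1, 0.2, 0.4, 0.6 and 0.8% DDM, respectively. These two series deserve most of the effort. The first isolates the protein effect, while the second reproduces his scaling and may run the opposite way.
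3. Examine unheated samples by circular dichroism and size exclusion for altered folding or oligomers.
4. Record both series at several rates between 0.5 and 5°C/min, giving each DDM level its own blank.
5. Obtain the midpoint Tm from A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where A0 is starting absorbance, ΔA its increase and w the width. Leave Tm unreported if no transition appears.
6. Graph Tm against concentration and rate, and select a low protein concentration with intact folding, a full transition and linear behavior. Retest both batches there, matching protein, DDM and rate exactly.
7. Confirm with independent purifications and a parallel circular dichroism melt, using 222 nm for this helical protein. Keep the two kinds of midpoint distinct. Neither gives equilibrium stability when aggregation is irreversible.

We can approve this check if the batches then agree within a tolerance set beforehand.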